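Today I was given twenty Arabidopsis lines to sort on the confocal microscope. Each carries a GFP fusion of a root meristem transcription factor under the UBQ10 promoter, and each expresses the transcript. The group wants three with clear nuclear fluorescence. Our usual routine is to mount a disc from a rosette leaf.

I should image root tips, where the native gene is most active. Leaves can make the RNA yet degrade the fusion, so dark discs could cost me good lines. Since this factor may behave differently, I will first compare roots and leaves against nontransgenic controls, then score every line at one age wherever nuclei show reliably. To investigate dark leaves, I will give their living protoplasts 50 µM MG132 or DMSO and image at zero, two and four hours. Nuclear signal appearing only with MG132 would suggest proteasomal removal.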